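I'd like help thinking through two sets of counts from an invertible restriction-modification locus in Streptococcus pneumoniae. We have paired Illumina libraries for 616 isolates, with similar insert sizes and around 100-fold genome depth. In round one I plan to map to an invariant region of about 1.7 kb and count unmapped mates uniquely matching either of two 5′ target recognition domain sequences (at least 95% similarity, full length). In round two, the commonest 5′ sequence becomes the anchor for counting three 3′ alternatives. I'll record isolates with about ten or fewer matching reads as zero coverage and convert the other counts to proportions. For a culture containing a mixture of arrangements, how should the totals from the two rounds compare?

The obvious expectation is that round two will give a somewhat smaller total. Round one counts both 5′ alternatives beside the invariant region, whereas round two follows only one of them. If that sequence occupies the expressed position in 70% of cells, the expressed copies would supply roughly 70 pairs in round two for every 100 in round one, assuming similar junction geometry. Anchor length matters little once it exceeds the insert size, because only pairs near the junction contribute.

That ratio is approximate. Inversion moves the other copies of your anchor to a silent position, and if they also adjoin a 3′ domain there, they will add counts and bring the totals closer together. Differences in the length of shared sequence at each junction will also shift the ratio.

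Could thin coverage or strict matching push intact loci down to ten reads and spoil the comparison? As a rough estimate, 100-fold depth with 100-base reads gives one suitably oriented pair for every two bases. A usable window of 100 to 200 bases therefore yields about 50 to 100 pairs. The commoner of two 5′ alternatives accounts for at least half the population, so round two should still yield roughly 25 to 50 or more. A 95% threshold allows five mismatches per 100 bases, comfortably above ordinary Illumina error, and the cutoff is well below either expected total. An intact locus carrying your reference domains should rarely be scored as zero, while a very low total would point to an absent, disrupted or substantially different sequence.

Expect totals of the same order, with round two generally lower or about equal, and both comfortably above your cutoff. Convert each round to proportions using its own total, and read the second set as the 3′ partners of the chosen 5′ sequence.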